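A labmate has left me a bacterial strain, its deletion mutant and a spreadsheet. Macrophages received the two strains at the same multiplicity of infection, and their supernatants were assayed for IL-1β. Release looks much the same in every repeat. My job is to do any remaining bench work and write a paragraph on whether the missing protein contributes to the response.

First I need to count what the macrophages actually swallowed. The spreadsheet records only what they were offered, and extra ingested mutant could compensate for less activity per bacterium.

I'll set up both strains with and without opsonization, checking inocula and growth. After a short spin and half an hour of uptake, I'll give an hour of antibiotics proven against both, then wash, lyse and plate. Intracellular counts divided by inoculum counts, times 100, give percent uptake. Inside/outside staining will catch bacteria killed too quickly to plate. Sister wells left in antibiotics will give me later survival and cytokine together.

Even a clear uptake difference won't settle things, since bacteria can trigger IL-1β from outside and opsonization can dampen it. I'll therefore run each condition with and without cytochalasin D and confirm that entry stops.

If more mutant gets in, release is equal, and blocking lowers release, I'll suspect a hidden contribution. If blocking leaves release alone, I can't invoke uptake. For now, my paragraph can say only that release was similar at equal input and the protein's role is unresolved.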